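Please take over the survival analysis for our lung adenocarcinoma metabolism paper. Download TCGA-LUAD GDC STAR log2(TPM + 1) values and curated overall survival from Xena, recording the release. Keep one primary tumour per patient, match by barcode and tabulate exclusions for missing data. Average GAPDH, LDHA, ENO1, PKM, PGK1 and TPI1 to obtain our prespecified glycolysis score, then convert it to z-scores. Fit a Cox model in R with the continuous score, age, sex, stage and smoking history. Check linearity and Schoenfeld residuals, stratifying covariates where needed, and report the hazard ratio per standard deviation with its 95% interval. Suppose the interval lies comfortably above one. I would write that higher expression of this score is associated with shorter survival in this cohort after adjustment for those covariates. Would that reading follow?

We are comparing patients with higher and lower scores, so let's consider what travels with the score and whether it would undermine your sentence. Bulk tumours differ in purity, hypoxia and proliferation, all of which can move these six transcripts. That would matter if we claimed that glycolytic flux in cancer cells shortens life. Your wording claims only an association with measured expression after named adjustments, and it remains true if those features help explain it.

Could the measurement itself mislead us? TPM is relative, so abundant transcripts elsewhere can lower all six values together. That affects the biological interpretation, but the samples share one processing pipeline and the score is explicitly defined on that scale. GAPDH often serves as a reference gene, yet we are not dividing by it here. Averaging log values stops the most abundant gene from dominating simply through abundance, and standardising changes the units of the hazard ratio without changing the evidence. Because the score is prespecified and continuous, we have no optimised cutoff to worry about.

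Next we look at who enters the model. Keeping one primary tumour per patient removes duplicates and normal tissue. Patients missing smoking history or stage may differ from the rest, but the exclusion table makes the analysed cohort clear. TCGA mostly represents resected disease, which would limit a broader claim, but yours stays within this cohort. Overall survival includes deaths from other causes, and you do not claim cancer-specific mortality. A curved or time-varying effect could make one hazard ratio misleading, but the linearity and Schoenfeld checks address that, and stratifying on a covariate still adjusts for it.

I would go ahead as planned. With those diagnostics satisfactory and the interval comfortably above one, I am confident that your reading follows. We run little risk of overstatement in writing that a higher score is associated with shorter survival in this cohort after adjustment for those covariates.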